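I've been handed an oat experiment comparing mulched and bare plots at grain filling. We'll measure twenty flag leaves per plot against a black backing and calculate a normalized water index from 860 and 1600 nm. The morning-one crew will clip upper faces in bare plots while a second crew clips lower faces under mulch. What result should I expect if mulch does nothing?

My first answer was no difference, but each treatment comes with its own viewing surface. An optical score can respond to a sample's makeup as well as to the substance sought, favouring whichever group has the right makeup. Protein assays based on a probe's tumbling do this: extracts rich in DNA and RNA mimic binding, probably by being more viscous.

Leaf face could be my hidden contributor, making a useless mulch seem to conserve water.

I suspect that direction because durum flag leaves reflect more near-infrared and less 1600 nm light from below. Their undersides score wetter, probably through structure or composition, even though the strong water bands point to the top. Oats may differ, so I'll scan both faces of the same leaves in both treatments, plot lower-minus-upper reflectance, and test the index for face, treatment and their interaction. I'll compare treatments on matching faces. Water thickness fitted with PROSPECT shows no detectable face bias in durum, so I'll test that alongside.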